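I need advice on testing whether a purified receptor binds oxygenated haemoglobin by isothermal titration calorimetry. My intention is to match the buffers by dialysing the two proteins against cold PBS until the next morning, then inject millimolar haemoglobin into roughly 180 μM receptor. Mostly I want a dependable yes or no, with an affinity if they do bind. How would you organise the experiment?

A flat calorimetry trace can come from proteins that lost their ability to bind during buffer matching. This happens with concentrated human oxyhaemoglobin and one form of HpuA after a night of cold dialysis without reductant, although the failing protein is unidentified. Do not presume your receptor is exempt.

Practical experience, rather than a recorded comparison, favours this preparation:

1. Dialyse haemoglobin at 1.3 mM tetramer and receptor at 130–200 μM overnight at 4 °C, both against excess PBS with 1 mM β-mercaptoethanol.
2. Inject haemoglobin into receptor at 25 °C.
3. Subtract a matching run into dialysate to remove the heat of tetramer dissociation.

Where essential disulphides rule out reductant, gel-filter both proteins into PBS and immediately titrate 600–800 μM receptor into 20–40 μM haemoglobin, subtracting a receptor-into-buffer run.

To revisit an unprotected negative, dialyse fresh pairs with and without reductant and titrate identically, with blanks. Keep the additive if it clearly helps, and omit it if the plain pair binds at least as well. If neither binds, test undialysed proteins by pull-down or NMR.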